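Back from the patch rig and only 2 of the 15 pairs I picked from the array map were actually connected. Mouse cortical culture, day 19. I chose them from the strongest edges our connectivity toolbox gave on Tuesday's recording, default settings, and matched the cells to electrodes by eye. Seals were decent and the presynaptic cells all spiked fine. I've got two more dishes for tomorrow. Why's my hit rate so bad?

Most likely your strongest edges reflect shared network bursts. At day 19 these dominate firing, and default settings often rank cells that burst together above cells that are connected. Two of 15 could easily be what random pairs would give.

The next suspect is cell matching, since an electrode can pick up several neurons or a distant cell's axon. Also check what the toolbox scores. Mutual information and transfer entropy can rank a pair highly because one cell's spike predicts the other's silence, and such pairs are often unconnected. Less likely, the map has aged, or you missed weak or inhibitory responses.

Tonight, plot cross-correlograms for the 15 pairs in 0.5 ms bins, with and without bursts. Broad humps around zero point to bursting. Dips with no short-latency peak suggest the toolbox picked anticorrelated pairs, so drop those. If failed pairs have sharp, one-sided peaks at about 1 to 5 ms that survive burst removal, suspect matching.

Tomorrow, record each dish for 30 minutes just before patching, sort the spikes, and rank pairs by that sharp peak above a baseline jittered by about 10 ms. Before breaking in, check that cell-attached spikes coincide with the electrode's unit, if you can record both together. Test both directions, averaging 20 to 30 sweeps at minus 70 mV, and also at a depolarised potential if that is near your chloride reversal.

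If few pairs survive and you just need connections, patch neighbours within about 100 micrometres, keeping one cell while you try several partners.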